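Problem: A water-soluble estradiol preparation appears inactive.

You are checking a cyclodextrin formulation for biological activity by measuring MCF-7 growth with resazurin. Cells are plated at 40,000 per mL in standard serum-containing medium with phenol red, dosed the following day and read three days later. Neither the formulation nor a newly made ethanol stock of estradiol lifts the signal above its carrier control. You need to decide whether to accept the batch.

Likely cause: With the reference also failing, suspect the assay. Substances secreted by the cells collect in standing medium and dampen the growth response to estradiol. This is more likely than saturation by serum hormone or phenol red.

Remedy: Replate at around 10,000 cells/mL and wait overnight. Dilute each preparation to 1 nM estradiol in warm, fresh medium, with a separate carrier control for each. Take all the spent medium off a few wells and replace it straight away, pipetting against the wall. Carry out the same exchange in every well each day until reading. Do not substitute a stronger dose or a top-up, since the secretions must be removed.

Check: Divide each blank-corrected treated signal by its blank-corrected carrier signal. Judge the batch only once the reference stimulates growth. Evidence for this remedy is narrow and mainly from MTT assays, so test it against unchanged wells at two densities, reading midway and at the end. Confirm resazurin results with counts, keep cultures subconfluent, and look for dislodged cells if control signals fall.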